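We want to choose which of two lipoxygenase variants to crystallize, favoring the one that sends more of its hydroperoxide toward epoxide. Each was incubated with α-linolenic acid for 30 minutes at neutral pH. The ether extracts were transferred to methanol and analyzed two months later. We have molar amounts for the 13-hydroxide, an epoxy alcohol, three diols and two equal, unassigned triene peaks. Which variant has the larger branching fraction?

These profiles arise in two stages, first in the incubation and then in the storage vial. Suppose the enzyme makes an amount E of 15,16-epoxytriene. Water converts part of it to diols, D. If it vanished as quickly as leukotriene A4, E would equal D. However, some apparently survives incubation and extraction. Methanol slowly attacks this remainder at C9, from either face, giving two equal 9-methoxy-16-hydroxy artifacts with a combined amount M. If R remains unreacted, conservation gives:

E = D + M + R.

With H for the 13-hydroxide and A for the epoxy alcohol, the branching fraction is:

f = (D + M)/(D + M + H + A).

This is a lower bound if R is appreciable. Omitting M lowers f and could reverse your ranking. D must exclude any diols from double dioxygenation.

Before ranking, check the unassigned pair by GC/MS. As silylated methyl esters, the adducts should have mass 410 and, after hydrogenation, a fragment at m/z 201. Survival is inferred from one enzyme system, so also confirm with fresh extract that the pair develops in methanol but not in dry acetonitrile.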